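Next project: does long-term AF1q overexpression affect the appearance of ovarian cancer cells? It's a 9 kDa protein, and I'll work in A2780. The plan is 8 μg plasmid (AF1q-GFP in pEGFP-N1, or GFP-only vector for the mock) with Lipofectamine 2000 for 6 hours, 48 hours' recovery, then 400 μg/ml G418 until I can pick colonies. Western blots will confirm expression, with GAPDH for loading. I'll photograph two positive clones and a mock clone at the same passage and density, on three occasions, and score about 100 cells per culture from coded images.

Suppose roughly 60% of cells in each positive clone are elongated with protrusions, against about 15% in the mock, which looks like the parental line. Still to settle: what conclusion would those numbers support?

The difference is about fourfold and appears in two separate clones, scored from coded images at matched passage and density. Because the mock resembles the parental line, transfection, G418 selection and GFP alone are unlikely explanations.

The tag deserves thought, since GFP, at about 27 kDa, is three times the size of AF1q and could obstruct its interactions or alter its location. To overturn the reading, however, the fusion would have to create a shape-changing activity that neither partner has alone. Tags more commonly leave function intact or weaken it, which would tend to hide an effect. A new or dominant-negative activity is possible, but nothing here points to one. A band near 36 kDa would confirm that the fusion is intact.

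Clonal variation is the other candidate, as A2780 subclones can differ in appearance and integration can disturb host genes. It would require both positive clones to have independently reached the same marked phenotype while the mock stayed parental. Provided they came from separate colonies, this is much less likely than an effect of their shared construct.

The numbers therefore support the conclusion that sustained AF1q overexpression, delivered as a GFP fusion, shifts A2780 cells towards an elongated shape with protrusions, from about 15% to about 60% of cells. Untagged AF1q would be a useful extension, but the conclusion does not need to wait for it. Claims about epithelial-mesenchymal transition or invasion would require marker and functional measurements.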